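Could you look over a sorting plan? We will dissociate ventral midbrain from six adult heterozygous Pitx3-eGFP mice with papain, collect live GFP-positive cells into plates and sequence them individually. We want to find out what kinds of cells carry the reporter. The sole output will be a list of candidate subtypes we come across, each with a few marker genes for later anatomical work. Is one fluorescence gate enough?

Yes, sorting on GFP alone suits this job.

That gate causes trouble when the collected cells are pooled as dopamine neurons or counted as a census of the midbrain. Cells with little dopamine transporter (Dat, or Slc6a3) can account for over half of those sequenced, against an estimated tenth in tissue, and about half of the sorted Dat-low cells lack dopamine markers.

Your output, however, is a list of subtypes and their markers. Each cell keeps its own profile, and nothing depends on how common a cluster is or on a subtype being absent. The Dat-low cells are among the things you hope to discover, and a narrower gate would throw them away.

Set the GFP threshold with a reporter-negative littermate, exclude dead cells and doublets, and sequence as planned. After routine quality control, cluster the cells and find the genes that distinguish each group. Describe each cluster by what it expresses, including Th, as you would in any annotation. Go ahead with the single GFP gate.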